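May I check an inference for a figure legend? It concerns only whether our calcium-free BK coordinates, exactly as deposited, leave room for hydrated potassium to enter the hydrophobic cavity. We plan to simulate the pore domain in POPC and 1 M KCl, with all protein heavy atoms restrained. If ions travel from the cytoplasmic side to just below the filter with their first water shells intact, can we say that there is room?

You are watching permeation through an immobilized protein, and immobilizing anything hides whatever it would have done next. For calcium-free BK, that is a slight gathering of the inner helices, which expels water and shuts off most of the current. A restrained run would therefore mislead you about whether the channel conducts.

Your legend, though, is about the space in one set of coordinates. The pore might well dry after release, but that couldn't change the dimensions of the deposited model, and restraints keep you measuring that model. Run it as planned. If the ions pass as you describe, write that the deposited conformation is wide enough to admit hydrated potassium.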